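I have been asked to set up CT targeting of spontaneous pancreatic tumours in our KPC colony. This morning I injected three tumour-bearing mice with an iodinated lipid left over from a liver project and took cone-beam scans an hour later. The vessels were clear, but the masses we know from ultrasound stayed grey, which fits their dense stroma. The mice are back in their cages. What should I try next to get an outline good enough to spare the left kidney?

Check the vial, and if it is Fenestra LC, rescan those same mice tomorrow. At one hour this agent mainly shows vessels. Over a day it accumulates in KPC tumours, and parts of them become about as bright as liver. Dense stroma and a grey early scan do not exclude that slow uptake.

1. Time the scan for about 24 hours after intravenous injection. For new animals, start from the supplier's dose. A different lipid product would need its own validation.
2. Acquire 1440 projections at about 60 kV and 0.8 mA, allowing for roughly 6 cGy per scan.
3. Find the liver and spleen, which should be bright, and the kidney, which shows what low uptake looks like.
4. Search for a mottled mass spanning those levels. Use its shape and position to tell it from liver and spleen, and match it to your ultrasound.
5. Draw around the whole mass. Thresholding could discard its dim regions and leave tumour outside the beam.
6. Inspect the remaining contrast before any further injection. It can persist for six days or more, by then mostly at the tumour border.
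7. Test your targeting with 4 Gy, collect tumour, kidney and duodenum an hour later, and stain for γH2A.X. Tumour should be positive and spared kidney negative. Adjacent duodenum is often irradiated too.
8. At dissection, scan the excised tumour beside liver, spleen and kidney to confirm that the signal lies within it.

That last check matters because support for this approach is qualitative and comes from few animals. Enhancement also may not separate cancer from diseased pancreas beside it.

If you need an outline on the day of injection, give 250 µl of iohexol intraperitoneally and scan at about eight minutes. You will need prior ultrasound to identify the mass and a fresh injection each session, since it fades within 30 to 60 minutes.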